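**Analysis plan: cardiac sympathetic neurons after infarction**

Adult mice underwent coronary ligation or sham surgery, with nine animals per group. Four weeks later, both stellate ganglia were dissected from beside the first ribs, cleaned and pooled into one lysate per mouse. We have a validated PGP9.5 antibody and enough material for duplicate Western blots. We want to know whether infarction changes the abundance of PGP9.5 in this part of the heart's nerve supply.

A homogenate band adds together the protein from every cell type in the sample. In ventricular tissue this is a serious problem, because cardiomyocytes make PGP9.5 (UCHL1). They appear to contribute most of it in healthy mice and make more after infarction, so a ventricular blot cannot measure innervation.

Our lysates come from stellate ganglia, which lie outside the heart and contain no cardiomyocytes. They are rich in neuronal cell bodies, and our question concerns the amount of the protein itself. An ordinary quantitative blot is therefore appropriate, and we will proceed as follows.

1. We will measure protein concentration and run a dilution series of pooled lysate to choose a load within the linear range of both the antibody signal and the total protein stain.
2. We will code the samples and load equal amounts, distributing both groups across gels. Every gel will carry the same pooled reference.
3. After transfer, we will image total protein, probe for PGP9.5 and capture unsaturated exposures. Lanes with visible transfer faults will be excluded before the codes are opened.
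4. We will subtract local background, divide each band by its lane's total protein, and divide that value by the corresponding value for the gel's reference.
5. Duplicates will be averaged to give one value per mouse, which will be expressed relative to the sham mean.
6. We will compare log-transformed values with Welch's t test and report the ratio of geometric means with its 95% confidence interval, plotting every animal.

A difference will be read directly as a change in ganglionic PGP9.5 per unit of protein. If no difference is detected, the interval will show how large a change remains plausible. Neither conclusion requires a myocyte co-stain or a correction for heart muscle.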